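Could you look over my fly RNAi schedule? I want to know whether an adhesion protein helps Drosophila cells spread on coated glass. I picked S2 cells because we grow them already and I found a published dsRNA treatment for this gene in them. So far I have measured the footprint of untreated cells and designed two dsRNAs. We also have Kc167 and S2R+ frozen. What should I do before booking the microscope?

Make the booking conditional on the cells expressing your gene. A reported percentage knockdown can come from a barely detectable starting signal, and dsRNA against a silent gene would tell you little about spreading.

Download untreated controls for all three lines from several RNA-seq projects unrelated to your protein, checking which subline each used. Divide the gene's value by the protein-coding sum and multiply by a million. Look at Tbp alongside it, since a zero means little if modest transcripts are missed too. If S2 repeatedly falls under roughly one part per million, favor an expressing line despite the publication.

Next, run intron-spanning qPCR on your own cultures with positive, no-reverse-transcriptase and no-template controls. Calculate 2^−(Ct gene − Ct Tbp). Be wary of mid-thirties Cts or a gap of five cycles or more, though these are rough guides. Blot with an antibody checked against positive and negative lysates. Clear expression under your plating conditions overrules the downloads.

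Then book the microscope, and require protein loss, matching effects from both dsRNAs and rescue by an RNAi-resistant construct.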